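In yeast DNA repair rebuilt from purified proteins, a background product nearly vanishes once the mismatch sensor slightly outnumbers the polymerase's sliding clamp. The polymerase is still there, but the sensor may be occupying the clamp that it needs.

In developing fly wings, an overproduced active receptor lowers a signal that it raises in cultured cells, probably by taking a partner from the native receptor. Both declines suggest that one user of a common resource is losing out to another.

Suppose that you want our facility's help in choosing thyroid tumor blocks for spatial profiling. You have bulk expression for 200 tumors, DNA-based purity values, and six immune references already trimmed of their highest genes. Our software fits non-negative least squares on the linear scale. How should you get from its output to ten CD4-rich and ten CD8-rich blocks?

The two T cell references also use a common resource, namely the expression that either could explain. It corresponds to the clamp or the receptor's partner, although this contest is purely numerical. One huge residual can dominate the squared error and award that expression to one subset, so you could spend your budget on falsely contrasting blocks. A biochemist can add more clamp, but you must remove what skews the division.

We recommend correlating the two estimates before ranking or combining them. A value of -0.3 or below can come from a few signature genes that are extreme only in tumors, beyond the reach of reference trimming. If you see one, take the most expressed signature gene from each tumor, exclude all those genes throughout the tumor and reference data, and refit. Continue until r exceeds -0.3. Then rank each subset separately, and confirm your chosen blocks by staining.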